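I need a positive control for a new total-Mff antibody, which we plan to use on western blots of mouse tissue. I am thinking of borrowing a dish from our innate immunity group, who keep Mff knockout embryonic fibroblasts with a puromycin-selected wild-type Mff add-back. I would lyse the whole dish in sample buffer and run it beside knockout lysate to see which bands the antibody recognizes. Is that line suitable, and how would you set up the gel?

It is suitable as long as it expresses Mff. Lines like this need extra scrutiny when they serve as rescue controls for antiviral signaling, since stable wild-type Mff can be present but disabled for that job by heavy S146 phosphorylation. That use calls for an IFN-β induction test. Your dish is going into sample buffer to test a total-Mff antibody, so all it has to supply is the protein.

First, check that the encoded isoform contains the region used to raise the antibody, because Mff is alternatively spliced. Confirm expression with an established Mff antibody, or with a tag antibody if the construct has a tag.

Then load equal amounts of add-back, knockout and wild-type lysate, and include a loading control. Look for signal at the construct's expected size that is missing from the knockout lane. The wild-type lane may contain several isoforms, while bands that persist in a complete knockout are nonspecific.

Borrow the dish, confirm expression, and freeze the lysate in aliquots as your positive control.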